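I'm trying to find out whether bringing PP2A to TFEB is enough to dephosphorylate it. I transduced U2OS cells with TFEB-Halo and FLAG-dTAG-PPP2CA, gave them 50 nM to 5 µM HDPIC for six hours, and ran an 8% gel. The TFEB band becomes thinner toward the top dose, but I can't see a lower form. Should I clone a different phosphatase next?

Dephosphorylation moves TFEB down a gel while conserving its summed signal, with complete stripping worth roughly 20 apparent kDa. A band that only thins points to protein loss. HDPIC and similar chloroalkane HaloTag-dTAG bridges can produce this dose-related depletion, so your blot gives little reason to reject PPP2CA, and a new enzyme would face the same compound.

Replace the bridge first. Make bromoTAG-tagged TFEB, retain dTAG-PPP2CA, and apply 100 nM BDPIC, collecting at 15, 30 and 120 minutes. This non-covalent pairing lets that very phosphatase dephosphorylate TFEB quickly. Why the Halo arrangement fails remains unresolved, so treat every new target and tag combination as untested.

For both compounds, run doses in cells with matched active enzyme, inactive H118Q or dTAG alone, beside a lambda phosphatase reference. Quantify the entire smear against a loading control, and phospho-TFEB against total. Fading throughout confirms depletion, while a shift requiring compound and active enzyme answers your question.

Follow up with co-immunoprecipitation, competition and washout, then repeat at endogenous levels, where the movement may be smaller.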